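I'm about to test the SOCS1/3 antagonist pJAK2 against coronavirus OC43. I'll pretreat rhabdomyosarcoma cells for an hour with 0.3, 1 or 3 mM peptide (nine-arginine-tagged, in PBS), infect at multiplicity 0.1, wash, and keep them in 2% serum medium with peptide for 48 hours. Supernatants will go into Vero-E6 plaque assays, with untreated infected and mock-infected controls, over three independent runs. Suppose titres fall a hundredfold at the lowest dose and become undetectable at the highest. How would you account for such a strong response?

Let's picture what a rhabdomyosarcoma cell meets in that first hour. Nine-arginine peptides are normally used at a few to a few tens of micromolar, and we are giving 300 to 3,000 µM. Taking a rough mass of 3 kDa, that is about 1–9 mg/ml of polycation. Within minutes it coats the cell's negatively charged surface and floods inside. At these levels we expect leaky membranes, mitochondrial damage and binding to nucleic acids.

Then the virus arrives at a coated, injured cell, which may hinder attachment regardless of SOCS. We wash, probably losing loosened cells, and restore peptide for 48 hours with little serum to buffer it. At multiplicity 0.1, a good yield depends on healthy neighbours supporting further rounds of infection. By then many are likely to be dying, and at 3 mM we may have almost no functioning monolayer.

Could true SOCS antagonism give a hundredfold fall? Stronger interferon signalling could contribute, but it needs living cells, and loss of those cells readily explains the entire effect. Our untreated and mock controls cannot separate the two, because neither tests the peptide alone.

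Leftover peptide also travels with the supernatant onto the Vero cells. Dilution makes this minor for high titres, but a tenfold dilution of the top dose could still hold up to 300 µM, exactly where we look for the last few plaques.

So we would attribute the response mainly to peptide cytotoxicity, perhaps with charge-based entry inhibition and carryover, and would not claim a SOCS-specific antiviral effect. Before starting, we should check whether mM was meant to be µM. Then we titrate roughly 0.3–30 µM, measure 48-hour viability in uninfected treated cells, and include an arginine-tagged inactive peptide and a carryover check with known virus. Only a titre drop in healthy cells, beyond that of the control peptide, would support the intended mechanism.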